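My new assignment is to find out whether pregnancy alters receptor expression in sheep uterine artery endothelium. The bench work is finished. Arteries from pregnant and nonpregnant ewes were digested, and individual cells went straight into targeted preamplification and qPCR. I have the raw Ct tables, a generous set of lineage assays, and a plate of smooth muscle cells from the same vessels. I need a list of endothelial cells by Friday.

These arteries are mostly muscle, and preamplification picks up tiny amounts of RNA. If I insist on MYH11-negative cells, I might throw away all the endothelium. I only know of that problem from limited evidence in mouse aorta, so I need to see whether it applies here.

I will start by plotting MYH11 in CDH5-positive cells beside the muscle plate. If most are negative, simple exclusion will do. If nearly all are faintly positive, I will average the two median Ct values and use that as my boundary, as long as it falls in an obvious gap. Cells with later Ct or no signal stay, those at muscle strength go, and overlapping ones get flagged.

I also want evidence from other genes on both sides. ADGRF5 and ADGRL4 should generally be present, and LGR6 and MRGPRF scarce, assuming they separate these lineages in sheep. Strong signal from both pairs would suggest a doublet, whereas faint MYH11 alone would not establish one.

Before Friday I will tally exclusions in each group and see whether moving the boundary a cycle or two changes the answer.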